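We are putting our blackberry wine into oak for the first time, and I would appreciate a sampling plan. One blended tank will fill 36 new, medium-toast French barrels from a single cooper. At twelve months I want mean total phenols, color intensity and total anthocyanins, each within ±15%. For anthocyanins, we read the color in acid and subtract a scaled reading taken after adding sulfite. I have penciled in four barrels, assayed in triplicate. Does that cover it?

Four barrels will probably cover phenols and color, but your anthocyanin assay could require dozens. In red grape wine after a year in matched new barrels, its between-barrel coefficient of variation (CV) can be 30–50%, roughly ten times that of your other measures. Once about half the pigment has polymerized, the subtraction leaves a small remainder that magnifies changes in either reading. Using one cooper does not prevent this.

These figures have a narrow basis and may not transfer to blackberries, so build in a check.

1. At twelve months, sample perhaps ten randomly chosen barrels separately, leaving the lot unblended.
2. Run your assay in triplicate, and test the same samples by liquid chromatography (HPLC) or the pH-differential assay. Those can give CVs of only 3–10% in other wines. The reason for the gap is unknown, so you need to see whether it holds in yours.
3. For each measure and assay, divide the standard deviation of the barrel means by their average to get the CV.
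4. Separate out assay noise using observed CV² = barrel CV² + assay CV²/m, where m is the number of replicates. If the barrel term dominates, further replicates will barely help.
5. Solve n = (t × CV/15)², with CV in percent and the two-sided 95% t value for n − 1 degrees of freedom. Round up, and let the most variable essential measure set the count. A CV of 37% requires about 26 barrels, and your four would give about ±59%. A CV of 10% requires about five.
6. Choose the assay before sampling more barrels or dropping anthocyanins. If every option costs too much, accept a wider interval, or lead with color intensity if that serves your purpose.
7. Recalculate the CVs from the final barrel means, and report the intervals you achieved.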